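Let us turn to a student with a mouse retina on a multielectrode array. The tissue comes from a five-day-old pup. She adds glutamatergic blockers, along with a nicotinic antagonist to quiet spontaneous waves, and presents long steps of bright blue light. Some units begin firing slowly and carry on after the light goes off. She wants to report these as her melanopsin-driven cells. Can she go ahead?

Recall when such a count falls short. In the adult retina, weak melanopsin currents probably just add to firing driven by rods and cones. Block the synapses and those cells go quiet, leaving perhaps a third of the candidates. There, you would first compare cone-matched, rod-saturating spectra that differ for melanopsin, and keep cells passing either test. Labs have had mixed results with that, so you would check it in melanopsin knockouts.

But look at this animal's age. At five days, rods and cones do not yet drive ganglion cells through bipolar cells. Her drugs have taken away no light-evoked synaptic drive, and there is no cone response to balance.

So yes, she can proceed as usual. She should repeat the steps with ample dark recovery, compare each unit's firing with its preceding baseline, and use a window long enough to catch slow responses. She then reports the reliable responders as intrinsically photosensitive at that age and intensity.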